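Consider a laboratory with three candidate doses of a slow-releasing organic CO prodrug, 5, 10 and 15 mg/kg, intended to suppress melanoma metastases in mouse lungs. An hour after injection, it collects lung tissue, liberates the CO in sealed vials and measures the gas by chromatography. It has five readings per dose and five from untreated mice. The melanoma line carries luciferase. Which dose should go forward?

Begin with what enters the vial. A reading is M = B + A + e, where B is endogenous CO, A is the added CO still present at sampling, and e is assay error. B is around 8–9 pmol/mg, and readings scatter by 1–2. Because the prodrug releases slowly while CO continually leaves, A can be small.

The difference between two group means has standard error SD×√(2/n). For 80% power at the 5% level, A must be about 2.8 standard errors, giving n ≈ 16×(SD/A)². If A is 1 and SD is 1.5, each group needs 36 mice. Five will usually miss it. Nor does anything in this equation connect A with benefit. Requiring a rise can therefore discard a working dose or drive dosing upward.

The deciding quantity must come from the tumor. Approximately exponential growth makes log signal linear in time. Allowing treatment to alter the intercept and slope gives

log(signal) = a + b×day + c×treatment + d×day×treatment.

Here d is the change in growth rate. For it to reflect CO, treatment = 0 must be the matched CO-depleted product. Unlike a transient addition of gas, a difference in growth accumulates over weeks.

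The procedure follows.

1. Establish tolerability and check carboxyhemoglobin in healthy mice.
2. Specify the smallest worthwhile slowing in advance.
3. Give tumor-bearing mice each dose or its depleted match for two to four weeks, starting with about six per group. Compare schedules concurrently at equal weekly totals.
4. Image weekly and fit the model with generalized estimating equations, clustering by mouse because repeated images are correlated.
5. Advance the lowest tolerated dose with worthwhile slowing and a 95% interval for d wholly below zero.
6. Corroborate with histology and a downstream marker such as SP1, which remains unvalidated for dose selection.

A may be larger with other donors, models or sampling times. Even then, M can guide selection only once it is shown to track response.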